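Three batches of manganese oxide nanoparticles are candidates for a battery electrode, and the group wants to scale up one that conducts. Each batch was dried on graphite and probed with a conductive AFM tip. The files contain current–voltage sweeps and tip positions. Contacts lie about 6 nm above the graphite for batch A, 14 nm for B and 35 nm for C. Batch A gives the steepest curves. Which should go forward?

The choice depends on where each current flows. Charge can cross the particle or leak between tip and graphite. Parallel conductances add, so approximately

G(measured) = G(particle with contacts) + G(leak),

where G = dI/dV near zero bias. The leak depends on the gap h = z(tip in contact) − z(substrate), which can be much smaller than the particle's diameter.

Tunnelling alone would vanish beyond a nanometre or two, but leakage can persist to roughly 20 nm. Batch A could therefore lead simply by being lowest. Findings differ among laboratories, with some limits far lower, so the leak must be checked locally.

For an insulator, the first term vanishes, exposing the second. Measure vaterite particles across these heights, plus gold particles to confirm that real conduction registers, keeping substrate, tip type and settings unchanged. Plot G against h. Above the height where vaterite reaches the noise and gold remains high, a slope belongs to the particle.

Judge batches only there. Any batch below that height remains undecided, so test thicker, continuous pieces of it for supporting evidence before choosing.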